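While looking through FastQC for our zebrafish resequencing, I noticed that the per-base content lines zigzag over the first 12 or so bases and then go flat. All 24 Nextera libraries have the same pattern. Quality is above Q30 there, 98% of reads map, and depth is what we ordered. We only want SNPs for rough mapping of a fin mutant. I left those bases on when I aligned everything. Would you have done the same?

Yes, I would have left them on. That zigzag is the normal Nextera signature, caused by the Tn5 transposase preferring certain sequences at its insertion sites. The bases are real zebrafish sequence, so trimming would discard good data without changing where the reads start.

Keep your alignments, mark duplicates and call SNPs jointly across the 24 libraries. For rough mapping, retain biallelic sites with mapping quality of at least 30 and drop those above about twice the usual depth.

Then, assuming the mutation is recessive, plot allele frequencies in windows of 1 to 2 Mb and look for a region approaching homozygosity in the mutants but not their siblings.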